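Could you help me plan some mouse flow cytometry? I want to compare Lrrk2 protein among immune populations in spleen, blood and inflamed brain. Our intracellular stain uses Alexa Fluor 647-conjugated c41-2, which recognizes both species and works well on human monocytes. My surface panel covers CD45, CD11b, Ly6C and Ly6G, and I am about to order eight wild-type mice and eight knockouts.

Change the order so that your measurement group is JAX 012466, a BAC transgenic overexpressing unmutated mouse Lrrk2 under its native promoter. Wild types may look just like knockouts because mouse macrophages contain around fivefold less protein than human ones, at least in culture. Another clone is unlikely to fix that, whereas the transgene brings macrophages to roughly human levels.

1. Include knockouts in every run, and add a few nontransgenic littermates.
2. Pilot on spleen, since the supporting evidence is limited. Titrate for the best transgenic-to-knockout separation among live CD45-positive, CD11b-positive cells.
3. If only transgenics separate, native protein is below your detection limit. If nothing separates, troubleshoot the stain.
4. In perfused brain, exclude Ly6G-positive neutrophils and divide CD11b-positive cells into CD45-low microglia and CD45-high infiltrates, retaining both Ly6C subsets.
5. Subtract the matching knockout median from the transgenic median for every population and tissue.

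Describe your findings as overexpression, which may alter cell behavior. If you need native levels, immunoblot sorted cells.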